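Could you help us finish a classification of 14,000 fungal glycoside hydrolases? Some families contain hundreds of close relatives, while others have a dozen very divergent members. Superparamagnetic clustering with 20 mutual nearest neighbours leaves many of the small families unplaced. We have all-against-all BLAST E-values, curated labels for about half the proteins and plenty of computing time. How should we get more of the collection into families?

Most people would rerun everything with all neighbours and put any extra errors down to the divergent arrivals. Yet those arrivals can be mostly right, while previously clustered proteins supply most of the added errors, probably because new links blur their family boundaries. I would raise K gradually and lock in each round's assignments.

First remove hits with E-values over 0.1 and convert the others to distances, d = −1/log10(E). Run K=2 from near zero temperature to complete melting, using 20 spin states, increments of 0.01 and 200 iterations per increment. Carry the configuration forward each time, and join neighbours with spin correlation above 0.5. Make sure smaller increments give much the same answer.

Across the whole scan, take every cluster that melts without dividing into at least two subclusters of three or more. Now freeze these leaf clusters, which is what protects your good families. Replace each with the member whose distances to the others have the lowest sum. Cluster those representatives with all unplaced enzymes at K=6, and repeat the extraction and freezing at 20, 64 and all neighbours. A representative is always scored by its earliest placement.

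Evaluate clusters holding four or more annotated enzymes, naming each for the family shared by at least half of them. Count true positive, false positive and false negative labels, then compare coverage and (FP+FN)/(TP+FN) with fixed-K runs after each round. State sensitivity twice, once counting unplaced enzymes as misses and once excluding them. Expect several percent more coverage, and stop when additions fall below your standard. Accuracy may not improve, and frozen mistakes stay.

Where the added errors fall has not been widely measured, so also compare your existing run with a plain all-neighbours run. Split the error change into the change among shared enzymes, plus errors among gained ones, minus former errors among lost ones.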